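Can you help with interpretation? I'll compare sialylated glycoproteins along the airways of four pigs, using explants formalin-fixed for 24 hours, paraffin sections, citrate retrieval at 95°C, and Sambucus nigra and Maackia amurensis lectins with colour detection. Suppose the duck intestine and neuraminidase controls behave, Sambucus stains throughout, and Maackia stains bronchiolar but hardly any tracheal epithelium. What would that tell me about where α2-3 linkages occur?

A weak tracheal signal could reflect processing. Formalin crosslinks proteins but largely leaves sialic acid linkages intact, and citrate retrieval improves access. Duck intestine cannot prove that pig tissue survives equally well, but the identically processed bronchioles provide that comparison, and tracheal Sambucus staining shows that accessible sialic acid remains. Masking would have to be nearly complete and selective for both region and linkage, which is unlikely.

Embedding solvents do extract glycolipids, and that loss need not cancel if regions carry different shares of their sialic acid on lipids. It would matter for a claim about all α2-3 receptors, but the stated comparison concerns glycoproteins, which are largely retained.

Maackia lectins also differ in their preference for the underlying glycan and can bind some sulfated structures. Loss of bronchiolar staining after neuraminidase argues against the latter explanation. Some α2-3 structures could still be missed, so the isoform should be reported.

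The result would indicate that Maackia-reactive α2-3-sialylated glycoproteins are present in bronchiolar epithelium and scarce in tracheal epithelium, while α2-6 linkages occur throughout. That regional difference can be taken as real in these pigs, without implying that the trachea lacks every α2-3-linked glycan.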